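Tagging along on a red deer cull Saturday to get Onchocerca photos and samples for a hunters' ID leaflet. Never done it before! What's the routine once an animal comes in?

Arrange to be there for skinning, which may happen days later, and prioritise older animals.

1. Wear gloves and record tag, date, location, sex and age.
2. Look and feel over the inner hide and carcass, especially back, flanks, rump and thighs, for firm lumps of pea to walnut size. Show both surfaces in the leaflet, since O. jakutensis usually comes away with the hide while O. flexuosa tends to stay on the back muscles.
3. Photograph before cutting, taking a wide shot and a close-up with ruler and label. Blot first to reduce glare.
4. With permission, remove lumps whole. Open one away from the meat to photograph the worms.
5. Check around the knees and hocks for free, threadlike worms before the legs are binned. They're barely visible, so save skin for microscopy.
6. Nick nodules and tube separately in ten volumes of ethanol (95% for DNA, 70% for morphology), with pencil labels noting hide or carcass.

Bring a headlamp, and check yourself for ticks afterwards.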